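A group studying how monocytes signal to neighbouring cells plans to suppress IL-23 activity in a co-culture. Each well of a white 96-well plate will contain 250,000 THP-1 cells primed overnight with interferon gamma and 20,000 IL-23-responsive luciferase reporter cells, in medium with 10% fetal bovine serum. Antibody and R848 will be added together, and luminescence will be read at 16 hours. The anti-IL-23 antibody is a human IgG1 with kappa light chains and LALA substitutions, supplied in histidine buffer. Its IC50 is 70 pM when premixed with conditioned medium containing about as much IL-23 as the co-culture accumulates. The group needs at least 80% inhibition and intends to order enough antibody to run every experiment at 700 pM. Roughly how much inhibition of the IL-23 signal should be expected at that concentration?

A simple inhibition curve with unit slope predicts 700/(700 + 70) = 91%. However, that IC50 was measured after premixing, when antibody could bind IL-23 before any receptor encountered it. In co-culture, it must intercept freshly secreted cytokine.

Several other differences matter little. The amount of IL-23 is matched, LALA greatly reduces binding to Fc receptors on primed THP-1 cells, and diluted histidine should be harmless. IgG should also remain stable for 16 hours. Adding antibody with R848 puts it in place before secretion, but does not make capture instantaneous.

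Assuming a typical association rate of 10⁵ to 10⁶ per molar per second, multiplication by 7 × 10⁻¹⁰ M gives capture rates of 7 × 10⁻⁵ to 7 × 10⁻⁴ per second. Their reciprocals give free lifetimes of about 14,000 to 1,400 seconds.

Meanwhile, this many cells will settle into a crowded layer, with reporters touching producers. With a diffusion coefficient near 100 µm² per second, IL-23 crosses 20 µm in roughly 20²/100 = 4 seconds. It can therefore reach neighbouring receptors long before capture.

That does not make the antibody useless. Much of the cytokine escapes into the overlying medium and accumulates over hours, and this pool should be largely neutralised. The fresh supply within the cell layer is what risks escaping inhibition, and its share of the signal is unknown.

The best expectation is partial inhibition, roughly 50%, and probably short of the required 80%. That figure is a judgement with wide uncertainty, since binding kinetics and reporter saturation are unmeasured, but falling below 91% is likely. Before placing the full order, the group should titrate antibody from 0.7 to about 70 nM in the actual co-culture, including unstimulated and matched isotype controls, and buy for the concentration that comfortably exceeds 80% inhibition.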